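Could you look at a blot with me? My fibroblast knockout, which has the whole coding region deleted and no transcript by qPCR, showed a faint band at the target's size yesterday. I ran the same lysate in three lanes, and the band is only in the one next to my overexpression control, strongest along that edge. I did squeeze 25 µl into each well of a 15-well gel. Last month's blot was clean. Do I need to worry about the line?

No, the line sounds fine. This is almost certainly spillover from the overexpression control. Protein made by the knockout would appear in all three lanes of the same lysate, whereas your band is only in the neighbouring lane and strongest along the shared edge. With the coding region deleted, no transcript and a clean blot last month, you have no reason to reclone or regenotype.

Many 15-well mini gels hold only about 15 µl per well, or around 25 µl if they are 1.5 mm thick, so you were probably at or over the limit. Even a trace of overexpression lysate creeping over the divider can give a visible band.

For a clean figure, rerun it with 10 to 15 µl per well, or use a 10-well gel if you need the volume. Dilute the overexpression lysate 1:10 to 1:20 and put it at the far end, separated from the knockout by the ladder or a lane of 1× sample buffer. Load it last, slowly, with a gel-loading tip, and start the run promptly. Include parental fibroblast lysate at the same protein load as the knockout, since that is the comparison people will want to see.

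If you have loaded from that knockout tube with a tip that touched the control, take a fresh aliquot. Otherwise, the same lysate will do.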